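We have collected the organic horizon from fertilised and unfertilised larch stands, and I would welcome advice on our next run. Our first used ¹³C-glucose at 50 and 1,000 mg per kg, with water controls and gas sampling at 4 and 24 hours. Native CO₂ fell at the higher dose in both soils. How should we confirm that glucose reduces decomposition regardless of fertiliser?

Add a measurement of gross nitrogen mineralisation. Similar drops in CO₂ could conceal different responses, because microbes respiring glucose may still degrade organic matter for nitrogen, sometimes releasing it several times faster.

Beside each gas jar, set up three equally moist jars with the same treatment plus 99 atom% ¹⁵NH₄Cl, mixed in at only about 3 mg N per kg. Harvest them at 0, 4 and 24 hours into 1 M KCl, trap the ammonium by MgO diffusion, and determine its amount, M, and ¹⁵N excess, E. Pool dilution over time t gives the rate as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), reducing to (M/t) × ln(E₀/Eₜ) when M holds level. Check beforehand that your high dose leaves measurable ammonium.

Within each soil, subtract the water control from both fluxes. Reduced decomposition is credible where both decline. Where mineralisation increases instead, describe the fluxes as decoupled, without treating faster breakdown as proven. Fresh mineral nitrogen may weaken that increase, but evidence is sparse, so compare your stands directly.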